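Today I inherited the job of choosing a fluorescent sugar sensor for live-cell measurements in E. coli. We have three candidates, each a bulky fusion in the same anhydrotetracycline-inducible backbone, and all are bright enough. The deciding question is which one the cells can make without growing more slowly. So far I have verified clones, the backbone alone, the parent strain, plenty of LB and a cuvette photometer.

A growth curve from an induced culture records the cost of the protein together with whatever induction does to a cell carrying the backbone. Anhydrotetracycline present from inoculation can slow cells with an empty vector while sparing the parent strain. Against uninduced cells, a harmless sensor could then look costly. Against the slowed backbone, a costly one could pass. My most important decision is therefore when to induce.

First, I will start at least three independent overnights of each sensor and the backbone, all in one host, plus the parent without antibiotic. I will dilute them to OD600 0.05 and leave the inducer out.

As each flask reaches 0.5, I will divide it, giving one half 0.2 µg/mL anhydrotetracycline and the other the same volume of solvent. I will take readings then and every half hour for four hours, diluting samples into the linear range.

Growth will not stay exponential, so I will count doublings at two hours, a time I am fixing now: D = log2(OD at two hours / OD at induction). Each flask gives ΔD = D(induced) − D(uninduced). A sensor slows growth if its ΔD is more negative than the backbone's.

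Before ranking anything, I need the two backbone curves to coincide. Support for 0.5 is narrow, and my host may differ. If they separate, I will reduce the dose or induce later, then confirm that the sensors are still made. I will also look for filaments under the microscope, since they distort OD. Any inhibitory fusion gets retested as its binding domain with a small tag, to see whether the bulky partner is responsible.

A mild burden could escape notice in so few doublings. If I need more, I will first induce the backbone at 0.1, 0.25 and 0.5, and adopt the earliest density that leaves its growth unchanged.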